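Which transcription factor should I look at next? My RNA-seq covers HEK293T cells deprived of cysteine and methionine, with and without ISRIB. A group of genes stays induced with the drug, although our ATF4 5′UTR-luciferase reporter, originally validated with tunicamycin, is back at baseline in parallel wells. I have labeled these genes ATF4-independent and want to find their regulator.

Under cysteine/methionine starvation, ISRIB can abolish induction of this reporter while only partly reducing endogenous ATF4, so your regulator could still be ATF4. Starvation induces the reporter weakly, and tunicamycin validation does not carry over.

The gap's size is unknown, so blot fed and starved cells, with and without ISRIB, at your RNA harvest time. Include tunicamycin with and without ISRIB as a full-block reference. From the bands, calculate inhibition as (starved − starved with ISRIB)/(starved − fed). If ATF4 remains elevated, test those genes after ATF4 knockout before calling them independent.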